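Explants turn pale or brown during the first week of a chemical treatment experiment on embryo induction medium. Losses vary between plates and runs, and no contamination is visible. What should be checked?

Check explant handling and how the chemical gets into the medium first, since losses that vary between plates and runs usually reflect uneven injury or dosing. Your controls are the quickest guide. If untreated explants also die, suspect handling or culture conditions. If losses begin with the solvent controls, suspect the solvent, and if only treated explants die, suspect the dose.

1. Look at explant damage and stage. Bleaching within a day or two suggests harsh sterilisation or drying, while browning from wounds suggests crushing or hot forceps. Use one developmental stage, cool the tools, keep tissue moist, and rinse at least three times after the shortest effective sterilisation.
2. Review the dosing. Add the compound to medium at about 50 °C, mix thoroughly and pour equal volumes. Use fresh plates and single-use aliquots, look for precipitate, and keep DMSO equal throughout, ideally at 0.1% or less.
3. Test whether the dose is borderline toxic, which makes small differences between explants decisive. Compare full, half and quarter strength, or allow two days of recovery before treatment.
4. Inspect the growth shelf. Bright light and warm spots stress explants, and some compounds break down in light. Randomise plate positions, seal plates alike, and watch for condensation or shrinking agar.
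5. Compare medium batches if whole runs fail. Confirm the pH is about 5.7 to 5.8, check the hormone additions, and avoid prolonged autoclaving or remelting.

For the next run, divide one batch of explants among untreated, solvent and the three dose treatments, with at least three plates each. Deal explants across the plates in rotation so that dissection fatigue does not mimic a treatment effect, and photograph them on days 0, 2 and 7. Pale tissue that keeps swelling may be fine, since explants often lose chlorophyll on auxin medium.

If controls are healthy but every effective dose kills, try a 24 to 48 hour pulse or an unrelated compound acting on the same pathway.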